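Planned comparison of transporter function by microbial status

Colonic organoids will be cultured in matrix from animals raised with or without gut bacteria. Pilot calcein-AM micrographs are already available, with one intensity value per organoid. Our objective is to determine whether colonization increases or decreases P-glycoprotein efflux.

Direction will be decided by two-way digoxin transport across barrier-verified monolayers. For each animal, we will divide basolateral-to-apical permeability by its opposite, then compare the tariquidar-induced drop in that ratio between groups.

Pilot intensities will remain descriptive. Because colonization may induce both the pump and the carboxylesterases that make calcein fluoresce, a brighter organoid could be the stronger exporter. An inward-facing pump also leaves its substrate within the measured outline. Since enzyme induction is not established in these cultures, we will test their esterase expression and lysate hydrolysis rates.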